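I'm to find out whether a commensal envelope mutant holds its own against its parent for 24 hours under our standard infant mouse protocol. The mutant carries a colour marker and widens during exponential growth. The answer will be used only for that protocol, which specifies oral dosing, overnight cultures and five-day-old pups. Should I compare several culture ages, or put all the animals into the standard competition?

A shape that varies with growth makes me pause, because cells take their previous condition with them into a test. Envelope mutants can look normal after a night's growth and colonize far better than they would from an exponential culture. That misleads when someone extends the stationary result into a claim that the gene hardly matters.

But my question stops at a protocol that always uses overnight cultures. If stationary phase protects this mutant, it will do so whenever we use the protocol, and that protection belongs in my answer.

I'll run the standard competition, divide each recovered mutant-to-parent ratio by the plated input ratio, and report the index for stationary-phase inocula at 24 hours.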